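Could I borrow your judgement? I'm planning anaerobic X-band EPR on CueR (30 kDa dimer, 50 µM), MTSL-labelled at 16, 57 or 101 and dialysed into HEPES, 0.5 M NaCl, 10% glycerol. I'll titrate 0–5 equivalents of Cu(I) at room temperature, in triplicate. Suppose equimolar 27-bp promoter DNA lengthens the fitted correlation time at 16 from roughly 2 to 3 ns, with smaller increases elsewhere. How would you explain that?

My first thought is that DNA makes the whole particle tumble more slowly, so I'll compare rates. A 30 kDa dimer in 10% glycerol should have a rotational correlation time of roughly 15 ns, rising to perhaps 25–30 ns with about 17 kDa of DNA. Treating local and global rates as additive, the observed 0.50 per ns comprises about 0.07 from tumbling and 0.43 from local motion. Slower tumbling alone would give about 2.1 ns, and even stopping it would give only 2.3 ns. That falls well short of 3 ns.

Would the complex form in 0.5 M salt? Binding will weaken, but with both partners at 50 µM, even a dissociation constant of 1 µM gives nearly 90% occupancy. Incomplete binding would tend to understate the change.

I also consider whether Cu(I), at up to a few hundred micromolar against roughly 100 µM label, could reduce some nitroxide. That would chiefly lower the double integral, and it wouldn't readily explain site-selective slowing on adding DNA at matched copper.

I would therefore read the result as restricted local motion around residue 16 when CueR binds DNA, with the local rate falling by roughly 30%. That fits its position in the DNA-binding domain, with smaller effects at the more distant sites. The label could be hindered by nearby DNA, or the helix-turn-helix region could become more ordered. The correlation time alone won't separate those two, but overall tumbling is only a minor contributor.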